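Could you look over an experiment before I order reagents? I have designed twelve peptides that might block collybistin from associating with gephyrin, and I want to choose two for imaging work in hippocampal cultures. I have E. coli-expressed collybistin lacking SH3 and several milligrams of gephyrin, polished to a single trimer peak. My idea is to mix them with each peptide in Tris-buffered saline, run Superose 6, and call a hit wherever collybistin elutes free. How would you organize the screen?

As designed, all twelve would score as hits, and so would the solvent. Collybistin elutes free from lipid-free gephyrin trimers even when its SH3 domain is gone. You first need a complex to block.

Repeat the gephyrin purification and retain the higher oligomers at roughly 1.2 MDa, which assemble unaided. Your existing trimers should also work if you supply Folch fraction I brain lipids, dissolved in buffer with 1% dodecyl maltoside. Higher oligomers together with lipid should give the largest signal.

Before ordering, try both pools with and without lipid, since this behaviour is established only under narrow conditions. Use about 17 µM of each component, allow half an hour on ice, and spin. Run in reducing Tris, pH 7.5, with 150 mM NaCl, adding 0.01% detergent for lipid samples. Look for both proteins in the void, and inject each separately with micelles, because lipid alone moves collybistin.

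Then fix one pool and one lipid condition for the entire screen. Call a hit only when collybistin's share in the void reproducibly falls below the solvent control.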